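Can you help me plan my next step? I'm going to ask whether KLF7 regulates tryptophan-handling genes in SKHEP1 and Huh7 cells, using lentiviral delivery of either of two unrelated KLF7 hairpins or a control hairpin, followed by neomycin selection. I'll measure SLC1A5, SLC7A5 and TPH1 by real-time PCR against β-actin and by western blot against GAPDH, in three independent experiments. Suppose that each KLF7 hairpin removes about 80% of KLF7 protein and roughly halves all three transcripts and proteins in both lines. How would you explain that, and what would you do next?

The best explanation is that KLF7 supports expression of SLC1A5, SLC7A5 and TPH1 in both lines, probably by promoting their transcription. I would next test whether it does so directly.

A hairpin can silence unintended transcripts, but those targets depend on its sequence. Two unrelated hairpins are very unlikely to lower the same three genes by the same amount by accident, and the control hairpin accounts for infection and selection. The matching falls in RNA and protein, measured against different references, fit a change at the transcript level.

Look for GC-rich or CACCC motifs in the three promoters, and run KLF7 ChIP-qPCR with IgG and a negative genomic region as controls. Then test the bound regions in luciferase reporters, with the motifs intact or mutated. Binding together with motif-dependent activation would support direct regulation, while their absence would point towards a distant enhancer or an intermediate factor. Finally, measure labelled tryptophan uptake and serotonin production, both of which I would expect to fall after knockdown.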